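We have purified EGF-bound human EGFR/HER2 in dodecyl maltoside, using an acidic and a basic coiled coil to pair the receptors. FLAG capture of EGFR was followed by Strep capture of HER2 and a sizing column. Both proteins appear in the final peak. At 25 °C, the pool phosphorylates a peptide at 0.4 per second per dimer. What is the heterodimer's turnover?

Measure the pool's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry, because about half the dimers may be EGFR homodimers despite this purification.

If heterodimers constitute fraction f and homodimers the remainder, an average dimer contains 2 − f EGFR chains and f HER2 chains. Hence f = 2/(R + 1).

Assuming independent contributions, 0.4 = f × k_het + (1 − f) × k_homo. Measure k_homo under matching conditions and solve for k_het.

Cross-check by replacing EGFR's dimerization arm with a flexible linker, which disrupts homodimers but spares HER2 pairing. That variant is unvalidated for kinetics, so remeasure R.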